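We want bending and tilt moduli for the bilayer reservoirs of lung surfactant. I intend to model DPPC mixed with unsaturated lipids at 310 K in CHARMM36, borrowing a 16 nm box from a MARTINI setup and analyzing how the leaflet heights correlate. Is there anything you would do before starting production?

These correlations arise because leaflets undulate together at long wavelengths, parting company near a wavevector qd. For pure DPPC around 320 K, qd is roughly 25% lower in CHARMM36 than in MARTINI. If your mixture follows suit, the borrowed box risks having too few wavevectors, which longer runs cannot supply.

Fit qd and both moduli to a CHARMM36 pilot's leaflet cross-spectrum. Your first four magnitudes are 0.39, 0.56, 0.79 and 0.88 nm⁻¹. Keep the box if all lie below 0.9qd and the moduli withstand changes of time block and cutoff. Otherwise, widen it and refit.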